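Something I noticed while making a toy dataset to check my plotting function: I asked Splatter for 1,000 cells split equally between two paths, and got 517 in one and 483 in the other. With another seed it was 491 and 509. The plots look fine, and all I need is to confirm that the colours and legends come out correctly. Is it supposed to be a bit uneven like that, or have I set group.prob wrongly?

Yes, it's supposed to be a bit uneven, and group.prob = c(0.5, 0.5) is right. Splatter assigns each cell to a path at random using those probabilities, so it's like tossing a coin 1,000 times. The standard deviation is about 16 cells, and roughly 95% of seeds will give between 469 and 531 per path. Both your splits are ordinary.

Fix the seed and carry on. The unequal counts are even handy for your check: compare table(sim$Group) with the number of points assigned each colour to catch swapped legend labels.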